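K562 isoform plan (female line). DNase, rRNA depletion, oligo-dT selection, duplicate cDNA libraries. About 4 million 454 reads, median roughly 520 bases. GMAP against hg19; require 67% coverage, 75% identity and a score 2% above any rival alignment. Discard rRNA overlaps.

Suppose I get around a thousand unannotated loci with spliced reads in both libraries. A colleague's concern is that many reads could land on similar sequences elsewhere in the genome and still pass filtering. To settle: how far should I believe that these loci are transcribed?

The colleague's concern depends on a wrong location outscoring the right one. The 75% identity and 67% coverage thresholds are permissive, but they only determine which alignments are eligible. A 520-base read will typically match its true source at roughly 98–99% identity, so a paralogue at 90% loses easily. Where copies are nearly identical, their scores fall within 2% and the read is discarded. To survive in the wrong place, a read needs several errors or variants that all favour the rival copy. The usual 454 errors are homopolymer insertions and deletions, which generally penalise both candidates alike. The main cost of similar sequences is therefore missed loci.

The exception arises when the true source is missing from hg19 or rearranged in K562, allowing a relative to win unopposed. Such errors would recur in both libraries, so duplication offers no protection. However, hg19 covers most transcribed sequence, and explaining away this result would require hundreds of such cases, each with a convincing spliced alignment. A small minority, concentrated in segmental duplications and repeats, is more plausible. Because the line is female, any loci on Y outside the pseudoautosomal regions offer a useful, though crude, indicator of misplacement.

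A remaining possibility is that the reads come from genomic DNA or library artefacts. DNase and oligo-dT selection reduce DNA carryover, and DNA would rarely yield intron-sized gaps with canonical splice sites. Random chimeras should seldom recur in both libraries, while recurrent template switching usually leaves noncanonical junctions flanked by short repeats.

The large majority of these loci can therefore be believed to be transcribed in K562. Individual candidates deserve extra scrutiny if they have identity below roughly 95%, noncanonical junctions or overlap with segmental duplications. The evidence does not establish function, or that each locus is an independent gene, since some may be unannotated extensions of known transcripts.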